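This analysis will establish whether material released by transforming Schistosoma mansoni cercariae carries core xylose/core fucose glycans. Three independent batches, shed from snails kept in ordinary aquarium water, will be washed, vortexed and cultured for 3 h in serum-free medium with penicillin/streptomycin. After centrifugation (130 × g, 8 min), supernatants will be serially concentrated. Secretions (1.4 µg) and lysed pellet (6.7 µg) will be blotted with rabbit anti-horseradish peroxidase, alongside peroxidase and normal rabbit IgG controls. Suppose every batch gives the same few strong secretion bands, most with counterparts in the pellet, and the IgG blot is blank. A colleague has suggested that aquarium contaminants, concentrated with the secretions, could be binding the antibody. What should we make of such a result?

We will read this result as good evidence that the cercarial secretions contain glycoproteins bearing core xylose, core α1,3-fucose or both, since the antibody recognises either epitope. Plant, algal and snail material can carry these glycans, so the suggestion is reasonable, but it fits the pattern poorly. Washing removes most soluble aquarium material before culture, and only the fresh medium is concentrated. Residual traces would have to make up an appreciable share of just 1.4 µg of protein, give identical strong bands in three batches, and match bands in a pellet consisting overwhelmingly of parasites. Release from the larvae explains all this simply, while the blank IgG blot argues against nonspecific binding.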